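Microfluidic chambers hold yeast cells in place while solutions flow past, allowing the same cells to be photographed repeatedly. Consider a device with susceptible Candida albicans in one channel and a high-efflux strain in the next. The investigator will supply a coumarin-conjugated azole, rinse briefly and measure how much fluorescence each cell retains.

Most people would first perfuse PBS and then glucose, as for rhodamine 6G. Both channels may then stay dark, apparently because visible azole accumulation requires growth. Instead, perfuse growing cells with YPAD containing 1 µM probe for about two hours at 30 °C, reserving PBS for rinsing and imaging. Avoid extending exposure to gain brightness, since this active drug can promote its own entry, probably by injuring membranes. Measure before its signal diverges from that of a less potent enantiomer. These conditions have limited validation, so confirm that the susceptible channel labels in every run.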